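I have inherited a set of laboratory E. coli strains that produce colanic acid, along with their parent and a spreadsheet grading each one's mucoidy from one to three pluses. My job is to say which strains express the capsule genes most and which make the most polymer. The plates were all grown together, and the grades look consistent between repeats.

Can the pluses answer either question? They may mostly tell me who sheds polymer. A one-plus strain with anchored capsule could have much higher expression, so for now both rankings are unknown. With so few strains characterized, I cannot assume an inverse relationship either.

I need broth cultures matching the plate conditions, sampled during growth and in stationary phase. Cells that retain capsule may pellet poorly, so I will compare turbidity before and after 10 minutes at 3,300 × g and keep any cloudy liquid.

For expression, I will quantify *wza* and *rprA* by RT-qPCR against 16S rRNA, then against the parent.

For production, I need whole culture. I will boil it for 15 minutes, clarify, digest nucleic acids and protein, dialyze, and assay fucose against standards with sulfuric acid and cysteine near 400 nm. I will also spin an unboiled aliquot at 15,000 × g for 30 minutes and process only its clear top zone, avoiding filters because they can trap polymer. Dividing that value by the total gives me the fraction shed.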